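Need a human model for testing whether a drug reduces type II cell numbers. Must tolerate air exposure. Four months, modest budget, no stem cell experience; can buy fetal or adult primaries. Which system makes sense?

I'd buy adult primary type II cells and culture them on inserts at an air-liquid interface. They are already mature, whereas fetal cells grow better but are immature, and stem cell differentiation could consume your four months.

- Request unpassaged cells with documented type II purity. Pilot one donor, then confirm in two more.
- Seed about 100,000 per Matrigel-coated 24-well insert in type II medium containing FGF-7 and CHIR99021. Lift at confluence and dose promptly for 48 to 72 hours, because identity fades.
- Count pro-SP-C or HTII-280-positive cells per area against baseline and vehicle controls. Include total nuclei and a death marker to distinguish killing from marker loss.

H441 cells are cheap for working out exposures, but are tumor-derived. For weeks of dosing, use adult organoids, though you lose direct air exposure. If you fall back on fetal cells, allow 7 to 14 days submerged in small-molecule expansion medium before lifting, since their type II cells accumulate after confluence. Check the timing by HTII-280, as pro-SP-C overcounts them.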